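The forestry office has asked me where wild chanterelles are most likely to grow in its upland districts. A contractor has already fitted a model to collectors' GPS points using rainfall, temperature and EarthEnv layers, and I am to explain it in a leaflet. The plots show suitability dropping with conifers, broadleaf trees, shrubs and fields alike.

It would be odd for a fungus that depends on trees to dislike both woods and open ground. EarthEnv values partly measure how well the source maps agree, so the model may be picking out hillsides that are hard to classify. Before drafting, I'll make a raster of the top score among all land classes, including unused ones but not water, and view it against suitability. If promising sites and collection points have lower top scores than the background, I can't recommend woodland margins on this evidence. I can only call the cover there uncertain.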